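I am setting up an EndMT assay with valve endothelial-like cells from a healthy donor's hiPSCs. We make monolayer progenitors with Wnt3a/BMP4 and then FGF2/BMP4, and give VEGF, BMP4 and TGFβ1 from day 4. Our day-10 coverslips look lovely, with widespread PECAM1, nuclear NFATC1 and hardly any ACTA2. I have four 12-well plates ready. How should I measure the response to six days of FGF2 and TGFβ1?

Your specification medium contains BMP4 and TGFβ1, both of which promote EndMT. Cells made this way can stain cleanly at day 10 and turn mesenchymal unprompted by day 16, making induction look weak. Unless you have shown that they stay stable, rederive them.

Replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, including 10 µM Y27632 for the first day. Feed every other day without BMP4, TGFβ1 or FGF2. From day 10 to day 16, keep controls in the full VEGF dose, and give induced wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.

Compare both day-16 groups with a day-10 sample. Controls should retain cobblestone shape, PECAM1 and nuclear NFATC1, without a marked rise in COL1A1, POSTN, CDH2 or TWIST1. Expect ACTA2 in roughly 15% of control cells and half of induced cells.

Support for this recipe is limited, and labs differ on whether and when drift occurs, so stain your own uninduced wells over time.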